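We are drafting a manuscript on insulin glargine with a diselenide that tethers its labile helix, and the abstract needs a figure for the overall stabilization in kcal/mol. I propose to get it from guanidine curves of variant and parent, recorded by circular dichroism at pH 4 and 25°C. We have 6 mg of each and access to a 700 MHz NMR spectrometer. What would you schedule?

Book the NMR spectrometer as well. For this modification, a two-state circular dichroism (CD) fit implies that core hydrogen exchange should slow around fivefold, but the most protected amide changes very little. Possibly the fit credits the whole protein with one helix's gain, or possibly exchange bypasses a real gain through partial openings.

1. Record serial TOCSY spectra of each protein at 60 μM in D2O with 10 mM deuterated acetic acid, pH 3.0, at 25°C. Fit the slowest amide decays to obtain rates, k.
2. Glargine is mostly dimeric there. If broad lines hide amides, use 10% deuterated acetic acid at pH 2.1, which weakens dimers but can mask local protection differences.
3. Move your CD titrations to the buffer, pH and temperature chosen for exchange, minimizing dimers throughout.
4. Compare the fitted ΔΔG with RT ln[k(parent)/k(variant)], using RT = 0.593 kcal/mol.

If they agree within error, put the CD figure in the abstract. If the exchange figure is much smaller, give both and leave out the claim of overall stabilization.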